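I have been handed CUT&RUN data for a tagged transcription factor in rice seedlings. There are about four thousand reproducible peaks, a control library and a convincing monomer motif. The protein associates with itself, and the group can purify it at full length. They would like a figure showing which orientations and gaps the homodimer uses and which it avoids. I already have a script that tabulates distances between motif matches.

The word "avoids" is my difficulty. My script needs two recognizable halves, but at gaps of about 0–1 bp one subunit may prefer entirely different bases. The leading dimeric site could appear as an empty cell, even with a mismatch allowed, however the peaks were obtained.

I will still count pairs against a background that keeps monomer abundance, leaving tight and overlapping negatives undecided.

The main job is to learn complete dimer matrices without imposing the monomer on either half. I will request high-throughput SELEX with long random inserts and the intact protein, since truncation can shift spacing preferences. Each enriched seed and its single-mismatch neighbors will give a matrix, with several allowed per arrangement.

Without SELEX, ordinary discovery on so few peaks will probably miss long motifs. I could align and orient single matches, seek enriched words at fixed flanking offsets, and build matrices from those subsets. That fallback is untested, so I would hold back peaks for validation.

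I will scan at p = 0.00001 and take the ratio of hits in real peaks to hits in shuffled ones. Then I will change the informative bases of any unusual half and rescan. Unless most hits disappear, the ordinary half may be carrying the signal. For any borrowed matrix, I will check whether simulated sequences selected with a looser motif reproduce its enrichment.

Next I will score bound and unbound windows by best match, comparing precision–recall area for the monomer alone and with each dimer added. A gain supports an altered motif, although its absence does not disqualify a conventional pair. I will also inspect peaks with strong dimer and weak monomer scores.

The figure will show enriched conventional arrangements and validated altered matrices, confirmed by gel shifts against a single-site probe. The precedent is narrow and comes from plant MYBs, so if my learned halves match the monomer, my script should suffice.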